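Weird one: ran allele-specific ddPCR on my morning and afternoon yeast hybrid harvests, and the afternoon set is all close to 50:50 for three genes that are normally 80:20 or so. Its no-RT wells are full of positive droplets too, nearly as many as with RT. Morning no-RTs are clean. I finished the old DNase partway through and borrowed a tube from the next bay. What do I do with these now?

Set the afternoon results aside and repeat the DNase treatment on that RNA, which is probably salvageable. The no-RT wells show that most of your signal is genomic DNA, which is 50:50 in a hybrid. Most likely the borrowed enzyme was inactive or in the wrong buffer. Don't subtract the no-RT counts, as the remainder is too small to trust.

Use fresh DNase with its own buffer. With TURBO DNase, for example, treat up to 10 µg RNA in 50 µl with 2 units for 30 minutes at 37°C, then add another 2 units for 30 minutes more. Clean up on a column, since heating RNA with magnesium damages it. Check integrity in case the borrowed tube carried RNase, and requantify, because DNA may have inflated your readings.

Run no-RT wells before making new cDNA, aiming for under about 1% of the RT concentration. Include a water control, since positives there would point to contaminated reagents. Take a couple of morning samples through the same treatment to confirm their ratios hold, or all of them if you're comparing the harvests directly.

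If DNA persists, re-extract with acid phenol and chloroform and digest again. If the RNA is degraded, go back to spare pellets or regrow. And warn the next bay about that tube.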